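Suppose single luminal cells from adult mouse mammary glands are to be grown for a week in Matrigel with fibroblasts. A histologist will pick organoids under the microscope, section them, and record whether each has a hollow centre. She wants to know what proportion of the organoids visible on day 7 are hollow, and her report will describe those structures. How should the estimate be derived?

Each observation arises in three stages: a founder produces a visible organoid, that organoid is picked, and its sections are classified.

Let N be the number of wells seeded, v the probability of a visible organoid, and h the probability that a visible organoid is hollow. We expect Nv visible organoids, of which Nvh are hollow. Their ratio is Nvh/Nv = h, so v cancels. Picking a representative sample preserves that proportion.

Visibility would matter if v were used to estimate how often founders yield colony-forming cells. For adult CD61+ luminal cells, about half the wells containing such cells look empty, and comparing populations then calls for a replating check.

Here the target is defined as the visible organoids. Whatever lives in the other wells belongs in neither the numerator nor the denominator, so replating would add nothing to the estimate.

She should pick all visible organoids or a random sample, section them, and report hollow organoids divided by organoids examined, with a binomial confidence interval.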